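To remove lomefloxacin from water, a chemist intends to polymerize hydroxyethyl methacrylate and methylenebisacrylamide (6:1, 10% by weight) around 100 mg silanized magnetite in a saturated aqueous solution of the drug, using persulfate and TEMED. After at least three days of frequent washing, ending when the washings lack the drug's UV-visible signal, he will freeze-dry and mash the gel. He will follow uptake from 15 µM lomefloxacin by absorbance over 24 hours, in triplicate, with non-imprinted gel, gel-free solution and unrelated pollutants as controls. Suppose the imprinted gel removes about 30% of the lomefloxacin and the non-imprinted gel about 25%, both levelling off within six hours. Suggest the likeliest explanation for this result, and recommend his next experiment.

Let's convert the percentages first. The imprinted gel takes up 4.5 µM and the control 3.75 µM, so we have an imprinting ratio of only about 1.2. That makes chemical sense, because water competes for the hydrogen bonds that should organize these neutral monomers around the drug, and a swollen network holds cavity shapes poorly.

Could leftover template be hiding better binding? Mashing might release some, and we would need about 3 µM of leakage to disguise even a twofold advantage. That would be an obvious absorbance signal, whereas this small molecule has had days to leave a water-rich gel and the washings are clean. Trace leakage could shift the small gap, but a large hidden effect is unlikely. Permanently trapped drug might block some sites, but those would be unavailable in use anyway.

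So we most likely have nonspecific sorption to the polymer and silanized magnetite, with at best a small imprinting contribution. Next we should run binding isotherms on both gels, at roughly 1 to 100 µM for 24 hours, with matched dry mass and pH, protected from light and including drug-free gel blanks. If the curves nearly coincide even at low concentration, he should reformulate with an ionic monomer such as methacrylic acid.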